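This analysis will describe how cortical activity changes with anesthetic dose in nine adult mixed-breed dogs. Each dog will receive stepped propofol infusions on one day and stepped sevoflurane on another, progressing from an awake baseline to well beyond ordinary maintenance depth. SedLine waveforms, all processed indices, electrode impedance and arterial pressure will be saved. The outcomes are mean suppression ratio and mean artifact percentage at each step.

Artifact percentage alone will determine neither exclusion nor depth, because SedLine sometimes flags heavily suppressed EEG and sometimes passes it. Sparse evidence suggests that artifact at peak suppression exceeds awake values under sevoflurane but falls below them under propofol and isoflurane, without a known explanation.

We will therefore review waveforms, suppression ratio and muscle activity together at every step, including those with little artifact. Flagged, nearly flat epochs with low muscle activity and acceptable impedance will be retained. We will summarize each dog first, then report time lost and outcomes with and without exclusion.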